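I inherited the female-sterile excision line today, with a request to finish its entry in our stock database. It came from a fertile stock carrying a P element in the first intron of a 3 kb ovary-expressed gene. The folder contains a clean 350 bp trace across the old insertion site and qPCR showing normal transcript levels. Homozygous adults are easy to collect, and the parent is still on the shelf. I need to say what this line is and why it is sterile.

Writing "precise excision, unrelated sterile mutation" would claim more than I know and might bury a real allele. Even with the element entirely gone, a handful of bases could be lost or gained 1–2 kb away. That trace would miss them, and the RNA could still be made in normal amounts.

So I need sequence across the whole gene and promoter, with at least 2 kb on each side of the site. I'll make overlapping amplicons from homozygous adults and send them all, however normal the bands look. The parent, our background strain and any other alleles get identical treatment, because otherwise I can't tell what is new. Anything unique gets a second, independent PCR, even if it is intronic.

Reports of such lesions are too few to give me odds, so I'll also test fertility over a deficiency and independent alleles. Fertility over the deficiency would point elsewhere. Sterility in both tests would justify rescue, and wider sequencing if I have found nothing. Today's entry will say that the flanks are unsequenced and the cause is undetermined.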